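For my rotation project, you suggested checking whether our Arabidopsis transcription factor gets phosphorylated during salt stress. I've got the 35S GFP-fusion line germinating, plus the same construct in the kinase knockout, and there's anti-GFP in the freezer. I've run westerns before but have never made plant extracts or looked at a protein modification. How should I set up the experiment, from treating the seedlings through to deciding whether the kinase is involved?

I'd look for a salt-induced mobility shift on a Phos-tag gel, which slows phosphorylated proteins.

- Check GFP expression, then move 10-day-old seedlings of both lines into liquid medium with or without 150 mM NaCl for 0, 15, 30 and 60 minutes.
- Grind 100 mg in liquid nitrogen, add 200 µl EDTA-free RIPA with protease and phosphatase inhibitors, and spin cold.
- Treat an aliquot prepared without phosphatase inhibitors with lambda phosphatase.
- Run 7.5% gels with and without 25 µM Phos-tag and 50 µM MnCl2. Wash in 10 mM EDTA before transfer, then probe for GFP.

A phosphatase-sensitive shift that weakens in the knockout implicates the kinase, though showing direct action needs an in vitro kinase assay. If nothing shifts, the phosphorylated fraction may just be too small to see in crude extract, so try GFP immunoprecipitation and mass spectrometry.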